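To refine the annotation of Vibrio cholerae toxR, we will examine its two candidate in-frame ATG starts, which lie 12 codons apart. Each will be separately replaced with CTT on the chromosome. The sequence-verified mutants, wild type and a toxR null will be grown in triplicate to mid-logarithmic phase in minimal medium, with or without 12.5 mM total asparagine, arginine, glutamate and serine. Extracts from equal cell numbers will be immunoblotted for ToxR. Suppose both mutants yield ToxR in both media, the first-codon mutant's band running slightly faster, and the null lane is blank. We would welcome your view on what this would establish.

The blank null lane identifies the bands as ToxR. Could the remaining protein come from initiation at CTT or a cryptic start? CTT differs from ATG at two positions and initiates negligibly. A cryptic start would need to be in frame, have a usable ribosome-binding site and mimic the expected size. The faster band in the first-codon mutant is just what the second ATG predicts, since losing 12 residues removes roughly 1.3 kDa, while the other mutant retains the longer form.

The result would therefore be good evidence that both ATGs are functional starts, each able to support ToxR synthesis without the other, with or without the four amino acids.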